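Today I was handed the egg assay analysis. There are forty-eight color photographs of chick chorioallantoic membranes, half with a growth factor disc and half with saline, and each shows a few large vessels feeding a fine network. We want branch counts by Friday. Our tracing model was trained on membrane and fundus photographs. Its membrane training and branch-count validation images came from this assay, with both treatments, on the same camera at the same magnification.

Do those large vessels need special attention? They would if I were giving the model something unfamiliar, such as skinfold chamber fluorescence images. There it can trace one thick vessel as a mesh and mark forks repeatedly, inflating branch counts while length still looks right. But these photographs match the ones it learned from, and its branch counts have been validated under both treatments. That concern does not apply. I will run the batch with our usual settings, give the overlays their routine look, and compare branch counts with each egg as one replicate.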